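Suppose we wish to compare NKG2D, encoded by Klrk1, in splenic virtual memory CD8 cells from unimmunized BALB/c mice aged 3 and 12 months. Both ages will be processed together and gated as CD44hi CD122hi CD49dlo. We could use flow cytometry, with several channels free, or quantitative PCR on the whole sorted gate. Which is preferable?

Batch variation is the obvious concern, but processing the ages together addresses it. More troubling is averaging over everything that one definition admits, because a second cell type can then supply the apparent change. Heart blots for the nerve marker PGP9.5 mislead in this way, since muscle makes most of the protein.

In C57BL/6 spleens, this gate can contain Ly49+ regulatory cells, which peak in middle age and raise Klrk1 with age. If BALB/c mice are similar, PCR would credit their increase to virtual memory cells. That remains a suspicion, as Ly49 receptors vary among strains and laboratories' results are mixed.

Choose cytometry, and divide the gate by Ly49 before comparing ages. First validate clone 14B11 in this strain against NK and naive CD8 cells. Check a fixed aliquot for Helios, which should be enriched among Ly49+ cells if they are regulatory. Then report NKG2D separately for each fraction.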